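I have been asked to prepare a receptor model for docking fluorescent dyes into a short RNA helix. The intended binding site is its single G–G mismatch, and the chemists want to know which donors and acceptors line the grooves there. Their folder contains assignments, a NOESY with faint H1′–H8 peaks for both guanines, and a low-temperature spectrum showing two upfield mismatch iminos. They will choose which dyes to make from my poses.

Spectra like these arise when a Hoogsteen pair alternates between syn–anti and anti–syn. Exchange washes out the strong syn NOE, while one bonded and one exposed imino supply the two peaks. Restraining both bases as anti could therefore give me the wrong pocket. I will build both orientations separately and, before docking, request a duplex with one guanine replaced by N1-methylguanosine to trap it syn. I will trust those models if its C8 sits about 4 ppm downfield of anti values and the exposed imino disappears with little change elsewhere.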